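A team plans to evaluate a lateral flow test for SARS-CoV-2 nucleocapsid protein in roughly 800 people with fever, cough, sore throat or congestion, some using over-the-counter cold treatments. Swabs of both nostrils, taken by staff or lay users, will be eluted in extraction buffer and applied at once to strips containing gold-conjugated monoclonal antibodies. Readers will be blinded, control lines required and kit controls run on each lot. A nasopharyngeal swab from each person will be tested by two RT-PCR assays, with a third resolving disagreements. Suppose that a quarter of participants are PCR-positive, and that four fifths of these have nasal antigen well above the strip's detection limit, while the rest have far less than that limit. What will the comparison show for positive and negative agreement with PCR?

Some participants use cold treatments, and nasal sprays or gels can reach the swab and alter flow or antibody binding. To shift agreement appreciably, however, residue would have to erase strong lines or create false ones in many people. Oral remedies barely reach the sample, and topical ones are partly cleared from the nose and then diluted in buffered detergent. A serious flow failure would also lose the control line and be recorded as invalid. With the positives lying far from the detection limit, a modest change in signal will not change the calls.

About 200 people will be PCR-positive. The strip should detect the roughly 160 with abundant antigen and miss the roughly 40 with very little, giving positive agreement of about 80%, with a 95% confidence interval of approximately 74 to 85%.

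Nearly all of the 600 PCR-negative people will test negative, with perhaps a few stray lines or misreadings, giving negative agreement of roughly 99 to 100%. The disagreements will mainly be low-antigen infections that only PCR is sensitive enough to find.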